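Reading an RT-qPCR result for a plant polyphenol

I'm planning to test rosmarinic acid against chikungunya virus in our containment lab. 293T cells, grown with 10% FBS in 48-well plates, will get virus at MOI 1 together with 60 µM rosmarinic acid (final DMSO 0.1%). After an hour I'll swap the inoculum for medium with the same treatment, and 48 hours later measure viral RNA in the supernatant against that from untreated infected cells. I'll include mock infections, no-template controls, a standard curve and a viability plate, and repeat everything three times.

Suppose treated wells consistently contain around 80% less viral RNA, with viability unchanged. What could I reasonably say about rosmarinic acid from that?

You could say that 60 µM rosmarinic acid has antiviral activity against chikungunya virus in 293T cells, reducing released viral RNA about fivefold (0.7 log10) at 48 hours without detectable loss of viability.

That is a shift of about 2.3 cycles, well beyond normal qPCR replicate scatter, and unchanged viability argues against simply having fewer cells to make virus.

Since the comparison is with untreated cells, the DMSO is also a difference between groups. However, 0.1% is well tolerated by 293T cells, and solvent effects generally become appreciable nearer 1% or above. It is not a credible explanation for an 80% drop. Matching DMSO in the control wells is easy and conventional, but I would expect the same answer.

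The compound is present during and after infection, so the result does not identify which step it affects, and your readout is RNA copies, so report it in those terms. A dose-response series with infectious titres would be the natural next step to establish potency.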